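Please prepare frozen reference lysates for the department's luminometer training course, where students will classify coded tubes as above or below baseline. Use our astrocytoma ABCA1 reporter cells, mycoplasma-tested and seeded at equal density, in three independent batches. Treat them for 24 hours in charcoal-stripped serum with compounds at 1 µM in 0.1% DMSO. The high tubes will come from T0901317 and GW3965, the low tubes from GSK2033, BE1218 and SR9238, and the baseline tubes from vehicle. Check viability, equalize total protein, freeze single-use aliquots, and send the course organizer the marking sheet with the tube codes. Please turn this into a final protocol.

The students will be marked on the light each tube produces, so I need the labels to match that. T0901317 and GW3965 should raise ABCA1 reporter activity clearly through LXR. T0901317 also acts on other nuclear receptors, but that is unlikely to reverse its effect at 1 µM. DMSO is low and matched throughout, while the viability check and protein equalization should keep cell loss from passing as repression. Single-use aliquots avoid repeated thawing.

I am less sure of the low tubes. Stripping the serum removes lipids that help sustain basal LXR activity, which favours the agonists but may leave little signal to suppress. Inverse agonists can push below that level by recruiting corepressors, although the extent depends on the cell. GSK2033 can act on other receptors, and SR9238 has an ester that serum or cells could cleave over 24 hours. The three compounds are also chemically related, so they could share an unwanted effect, such as binding and stabilizing luciferase. I have no evidence that they do, but a supposedly low tube could plausibly read at baseline or above. All three batches would repeat that behaviour, and nothing in the current checks would reveal it before a student lost marks for a correct reading.

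I will seed three independent batches at equal density and treat for 24 hours in stripped serum with each compound at 1 µM in 0.1% DMSO, or vehicle alone. I will check viability, lyse in reporter-compatible buffer, equalize protein and freeze single-use aliquots at −80°C. Before coding, I will thaw three aliquots of every preparation and read them with the course's luminometer and reagent against their own batch's vehicle. Only preparations whose readings all fall at least twofold above or below that baseline will be issued as high or low, with their matching vehicle tubes. The organizer's marking sheet will list each code, batch, measured ratio and the classification that measurement supports.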